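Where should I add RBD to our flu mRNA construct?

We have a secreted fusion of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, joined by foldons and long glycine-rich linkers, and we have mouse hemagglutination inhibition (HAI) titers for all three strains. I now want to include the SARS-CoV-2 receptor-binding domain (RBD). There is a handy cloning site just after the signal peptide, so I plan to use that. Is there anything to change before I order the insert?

Best answer: Move the insert to the other end. Build signal peptide, B HA, H3, H1, then RBD.

The handy site puts a domain ahead of B HA, which can lower B titers even with foldons on both sides and long linkers. H3 titers can fall too, although its immediate neighbors stay the same. With RBD last, you can expect to keep the flu responses and get similar RBD-binding IgG.

Attach RBD through another foldon flanked by glycine-rich linkers. Three foldons in a chain are workable, but they do not make the antigens interchangeable.

Confirm full-length secretion, then immunize mice with the new and original fusions side by side and measure HAI against all three strains. For each strain, subtract the original's mean log2 titer from the new construct's to get d. Report the geometric mean titer ratio, 2^d, with its confidence interval. This check matters because the rule rests on limited mouse evidence with one B/Victoria strain. If potency drops, co-formulate RBD as a second mRNA.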